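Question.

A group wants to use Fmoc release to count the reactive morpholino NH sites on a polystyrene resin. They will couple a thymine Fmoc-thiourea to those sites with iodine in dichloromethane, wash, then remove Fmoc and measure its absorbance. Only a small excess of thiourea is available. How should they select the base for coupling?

Model answer. This measurement relies on a scarce reagent reaching its target. Anything else that takes up the reagent lowers the reading without changing the target. In reconstituted yeast DNA repair, similarly, a mismatch sensor suppresses a polymerase's product, possibly by sequestering a clamp they share.

A base with an NH could intercept the carbodiimide. Its adduct would wash away, carrying Fmoc with it, and the sites would be undercounted. The usual base for primary amines, 2,2,6,6-tetramethylpiperidine, competes with morpholinos in spite of its bulk, and its adducts are the main side products.

They should use N-ethylmorpholine, starting at 10–20 equivalents relative to thiourea. Being tertiary, it forms no stable adduct, and a large excess improves coupling without prematurely releasing Fmoc. They should increase the amount until the measured loading levels off.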